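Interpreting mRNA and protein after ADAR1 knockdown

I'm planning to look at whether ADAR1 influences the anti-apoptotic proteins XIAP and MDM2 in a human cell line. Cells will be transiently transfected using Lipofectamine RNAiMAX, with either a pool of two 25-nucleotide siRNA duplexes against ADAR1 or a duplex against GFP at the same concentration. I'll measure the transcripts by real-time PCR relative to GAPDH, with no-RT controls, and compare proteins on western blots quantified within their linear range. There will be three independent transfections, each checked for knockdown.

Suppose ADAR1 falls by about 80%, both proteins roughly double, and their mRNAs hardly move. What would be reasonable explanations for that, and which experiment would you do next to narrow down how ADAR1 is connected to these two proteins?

I first ask what the GFP duplex fails to cancel. It matches lipid and RNA exposure, but not the double-stranded RNA response that losing ADAR1 can provoke. Stress can favour XIAP and MDM2 translation, so that route is possible. Still, it would have to double both proteins without moving their mRNAs, whereas PKR activation mostly suppresses translation, and partial knockdown often provokes little response. I would check it without making it my leading explanation.

Off-target effects are also unmatched, although raising both proteins by chance seems less likely than a shared consequence of ADAR1 loss.

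I would read this as post-transcriptional regulation, with directness still open. Both transcripts have Alu-rich 3′ untranslated regions, where ADAR1 editing or binding could restrain nuclear export or translation, or alter access for microRNAs and RNA-binding proteins. Slower protein degradation is also reasonable.

Next I would rescue the knockdown with siRNA-resistant wild-type, catalytically inactive and RNA-binding-defective ADAR1 at near-normal levels, measuring phospho-PKR and an interferon-stimulated transcript alongside. Wild-type rescue would confirm specificity. Rescue by the inactive enzyme but not the binding mutant would implicate RNA binding, while rescue by wild type alone would implicate editing. Quiet stress markers would then justify testing the 3′ regions in reporters.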